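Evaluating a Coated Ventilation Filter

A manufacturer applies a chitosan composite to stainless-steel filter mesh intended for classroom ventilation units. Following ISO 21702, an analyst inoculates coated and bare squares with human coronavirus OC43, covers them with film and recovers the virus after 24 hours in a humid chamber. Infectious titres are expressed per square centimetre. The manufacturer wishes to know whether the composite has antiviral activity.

Run at least three sterile plastic dishes through the same inoculation, incubation and recovery. Their log loss from the starting titre is background decay, and any further loss on bare mesh is substrate activity. With OC43, that further loss can exceed four log, so an effective coating may score zero against steel. Evidence across steels is limited, which makes measuring your own essential.

Where the mesh proves active, dry 75 µL uncovered on each surface for about three hours, then titrate. Provided bare mesh now matches plastic, the bare-minus-coated log difference measures the coating's effect.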